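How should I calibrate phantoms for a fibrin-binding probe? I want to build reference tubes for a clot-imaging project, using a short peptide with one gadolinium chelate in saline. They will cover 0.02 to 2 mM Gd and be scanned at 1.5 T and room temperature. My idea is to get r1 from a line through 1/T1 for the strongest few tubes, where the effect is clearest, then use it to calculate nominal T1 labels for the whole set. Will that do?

First find out whether the strong tubes can speak for the weak ones. With a single-chelate tropoelastin-binding peptide at 20 MHz, r1 about doubles over your range, most likely through the peptide clustering and tumbling more slowly. Your sequence and field differ, so the effect may be smaller or absent. A similar rise would make your calculated T1 labels too short for the dilute tubes.

From a Gd-assayed stock, make triplicates at 0.02, 0.2 and 2 mM. Measure T1 on your own scanner at the phantom's temperature, together with several saline blanks and the same dilutions of plain Gd-DOTA. For each tube, compute r1 = [1/T1(tube) − 1/T1(saline)]/c, using seconds and mM Gd.

Be fussy about the blanks, because a small bias there distorts the weakest tube's r1. A trend shared by Gd-DOTA suggests a blank or dilution fault, whereas one unique to the peptide indicates a real change.

If r1 is level within error, use one slope. If it climbs, label each phantom from measurements at its own concentration.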